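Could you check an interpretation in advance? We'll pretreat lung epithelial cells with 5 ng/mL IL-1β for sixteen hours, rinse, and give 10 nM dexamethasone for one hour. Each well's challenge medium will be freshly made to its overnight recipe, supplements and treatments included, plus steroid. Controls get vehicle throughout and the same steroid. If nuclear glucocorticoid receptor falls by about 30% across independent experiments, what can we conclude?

A rinse between conditioning and testing always makes me pause, because even a slowly acquired effect can vanish once its stimulus is gone. In these cells, an hour in steroid without IL-1β leaves no clear nuclear deficit, despite overnight pretreatment.

That problem requires the cytokine to be missing during the challenge. Since you rebuild each well's overnight recipe, your treated cells get IL-1β straight back and have it for the whole hour.

You can therefore take the result at face value: continuous IL-1β exposure reduces dexamethasone-driven nuclear receptor accumulation. About 30% is the expected size for that schedule. Run it as planned, express the treated signal as a percentage of steroid alone, and describe the exposure as pretreatment plus co-treatment.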